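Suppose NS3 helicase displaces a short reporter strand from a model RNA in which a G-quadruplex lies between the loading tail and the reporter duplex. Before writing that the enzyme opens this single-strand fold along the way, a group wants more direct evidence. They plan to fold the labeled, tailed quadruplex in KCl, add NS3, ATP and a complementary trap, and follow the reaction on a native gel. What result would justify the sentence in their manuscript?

Each lane arises by sorting a fixed pool of labeled strands into intramolecular quadruplex, intermolecular quadruplex, trapped duplex and any other species. Divide each signal by the entire lane's signal, and call the fractions I, M, D and X. Then I + M + D + X = 1, so between time zero and any later sample:

Gain in D = loss of I + loss of M + loss of X.

Duplex therefore measures intramolecular unfolding only when the other terms are negligible. For NS3 on a short-loop model RNA in potassium, they are not. D climbs substantially and M drops, while I shows no measurable decrease. Subtracting trap-only duplex leaves the error in place, because NS3 disrupts more M than the trap does unaided.

The manuscript needs the I term itself, from reactions with and without enzyme:

Net unfolding due to NS3 = (loss of I with NS3) − (loss of I with trap alone).

An unchanged I could conceal opening followed by refolding, so describe that outcome as "no detectable net intramolecular unfolding." Cite the gel in support of the proposed sentence only if I reproducibly falls further with NS3.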